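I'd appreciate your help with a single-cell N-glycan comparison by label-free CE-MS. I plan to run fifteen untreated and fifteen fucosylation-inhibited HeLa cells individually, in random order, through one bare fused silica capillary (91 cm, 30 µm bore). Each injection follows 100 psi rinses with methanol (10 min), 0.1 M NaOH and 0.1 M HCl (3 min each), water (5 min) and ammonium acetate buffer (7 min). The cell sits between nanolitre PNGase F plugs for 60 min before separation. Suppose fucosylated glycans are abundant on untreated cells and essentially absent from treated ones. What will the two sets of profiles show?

A misleading result here would most plausibly be fucosylated glycans appearing in treated cells, despite normal instrument performance. Working backwards, one source could be material left in the capillary by an untreated cell. To erase the contrast, a large share of that cell's glycans would have to survive cleaning and then emerge in the next separation. Released glycans are hydrophilic and adsorb weakly to bare silica, while methanol and NaOH remove membrane and protein residues. The capillary holds about 0.64 µL, and 100 psi drives roughly one capillary volume through per minute, so the 28-minute sequence supplies a few dozen volumes. Carryover should be at most a trace, and random ordering would expose it as a dependence on the preceding cell.

Another source is glycoprotein from the medium or damaged cells, injected alongside the chosen cell. This could add background, especially if serum is poorly washed away. However, material shed by treated cells would itself lack fucose, and residual serum is unlikely to rival abundant cellular fucosylated species after ordinary washing. PNGase F poses no obstacle to the comparison, since it releases glycans bearing mammalian α1,6 core fucose.

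The two sets should therefore separate clearly. Untreated cells should show prominent fucosylated complex glycans, while treated cells should show these near or below detection, with relatively more of their counterparts lighter by 146.058 Da per fucose. High-mannose glycans should persist in both. Total intensity will vary between cells, so the fucosylated fraction of each profile is the best measure.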